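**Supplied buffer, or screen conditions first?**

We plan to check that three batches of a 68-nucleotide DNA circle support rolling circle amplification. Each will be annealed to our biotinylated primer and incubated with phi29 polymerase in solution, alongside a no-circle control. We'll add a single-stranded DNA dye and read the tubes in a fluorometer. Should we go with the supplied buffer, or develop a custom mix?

**Best answer**

Background synthesis is the usual fear with phi29, but your no-circle control will reveal it.

The plan does resemble assays in which each molecule is grown into a visible object, and those go wrong when the objects flatten into shapes too dim or broken to count. On streptavidin glass, ordinary buffer causes that trouble, and 15% PEG 4000 restores about one spot per circle far better than compaction oligonucleotides do.

That failure requires a surface for the products to spread across. Your primer carries biotin, but there is no streptavidin to anchor it, and the fluorometer sums light from the whole solution. There are no spots to lose or split.

Go with the supplied buffer, 0.25 mM dNTPs and 0.2 U/µl polymerase. Incubate all tubes for the same time, and compare each batch with the control.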